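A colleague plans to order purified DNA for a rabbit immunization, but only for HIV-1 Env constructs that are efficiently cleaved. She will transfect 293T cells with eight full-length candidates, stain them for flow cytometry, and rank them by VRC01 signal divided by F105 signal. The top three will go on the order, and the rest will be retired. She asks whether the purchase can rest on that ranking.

It can only where VRC01 stains strongly. On transfected 293T cells, JRCSF Env is well expressed and behaves as efficiently cleaved, yet barely stains with VRC01 or b12, although both neutralize its pseudovirus. Dividing two near-background signals could therefore retire a good construct. For dim candidates, she should measure expression outside the CD4 binding site, using 2G12 or PGT121 according to the epitope present. She should then judge PGT151 and F105 separately against that marker. Strong PGT151 with weak F105 indirectly supports cleavage. Keep those candidates listed, and order after this staining.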